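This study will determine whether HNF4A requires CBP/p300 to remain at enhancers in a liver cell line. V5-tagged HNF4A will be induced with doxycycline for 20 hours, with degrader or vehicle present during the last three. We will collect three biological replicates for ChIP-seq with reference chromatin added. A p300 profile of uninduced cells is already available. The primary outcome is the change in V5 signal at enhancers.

Samples will enter the primary analysis only if nuclear V5-HNF4A is matched between arms. Short CBP/p300 degradation can elevate an inducible transgene, allowing additional protein to offset reduced binding, and reference chromatin does not adjust for this. Because support for the effect comes from one cell line, a pilot quantitative immunoblot will test for it on our exact schedule.

If levels differ, doxycycline will be titrated independently in the degrader arm to reproduce the vehicle level. Abundance and depletion will be verified in every ChIP batch. Unmatched batches will be repeated. We will not divide their signal by protein level, since binding need not scale linearly.

We will calculate degrader-to-vehicle signal ratios separately for sites rich and poor in p300 before induction. Peak number will not be an endpoint. A catalytic inhibitor experiment, with its own abundance check, will provide corroboration.

Reduced signal at p300-rich sites will support dependence. Preserved signal in matched, depleted samples will indicate that CBP/p300 is largely unnecessary for maintaining occupancy over three hours.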